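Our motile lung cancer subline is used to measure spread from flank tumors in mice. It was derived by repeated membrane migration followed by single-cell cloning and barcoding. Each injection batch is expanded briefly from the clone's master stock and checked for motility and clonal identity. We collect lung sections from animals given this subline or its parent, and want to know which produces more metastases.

1. Note the derivation in your record. Uncloned selections can retain parental-like cells that take over in animals, which calls for comparing inoculum and lesion composition. This subline is a freshly verified clone, so proceed with ordinary scoring.

2. Count metastases in equally spaced, coded sections, so that sampling and expectations do not favor either group.

3. Compare counts per mouse at matched times, because the animal is the experimental unit.

4. Attribute the subline group's lesions to this clone, because those mice received no other cancer cells.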